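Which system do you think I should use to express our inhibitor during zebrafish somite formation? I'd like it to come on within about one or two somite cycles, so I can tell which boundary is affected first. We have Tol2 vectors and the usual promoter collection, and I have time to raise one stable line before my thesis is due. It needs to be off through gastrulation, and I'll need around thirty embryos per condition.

I'd make a Tol2 hsp70l line, with the inhibitor linked to a fluorescent protein by 2A and a heart marker for screening. It is normally quiet through gastrulation and gives protein within about 30 to 60 minutes, or one to two somite cycles. Tet and Cre systems are generally too slow.

Move embryos into medium prewarmed to 38 °C for 20 to 30 minutes, recording their somite number. Screen several founders for low leak and uniform induction. A heterozygous F1 outcross should give thirty carriers per clutch, plus sibling controls.

Shock those siblings too, because heat alone can disturb boundaries. Expect the first defect several somites after induction, since the next few boundaries are already specified. Test the construct in injected embryos while the founders grow.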